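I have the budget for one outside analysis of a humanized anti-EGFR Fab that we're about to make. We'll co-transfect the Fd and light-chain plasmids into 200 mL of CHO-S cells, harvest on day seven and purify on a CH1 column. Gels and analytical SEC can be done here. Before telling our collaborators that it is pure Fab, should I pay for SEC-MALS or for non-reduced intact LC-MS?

Choose the LC-MS. In transient CHO, some humanized heavy chains are secreted as disulfide-linked Fd homodimers even with light chain present. These bind CH1 columns, give Fab-like bands and weigh about 50 kDa, so SEC-MALS could pass a mixture as pure.

Send the facility both mature sequences, specify no reducing agent, and ask them to search for the calculated Fd–light and Fd–Fd masses. If Fd–Fd appears, the batch contains homodimer and should be held. If only Fd–light appears and your own checks pass, ship it as Fab with no detectable homodimer.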